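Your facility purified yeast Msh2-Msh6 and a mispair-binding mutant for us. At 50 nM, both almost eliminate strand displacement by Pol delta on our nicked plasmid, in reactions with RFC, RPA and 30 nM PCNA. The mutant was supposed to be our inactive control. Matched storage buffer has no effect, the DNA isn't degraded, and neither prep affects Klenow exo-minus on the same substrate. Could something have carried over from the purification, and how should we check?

Carryover is possible, but this is the expected behavior of both proteins. Yeast Msh2-Msh6 suppresses Pol delta strand displacement through its interaction with PCNA, without needing to bind a mispair. Your mutant retains the PCNA-binding motif at the Msh6 N-terminus, and 50 nM against 30 nM PCNA trimer is enough for nearly complete suppression. Competition for PCNA is the plausible mechanism, though unproven. Klenow does not use PCNA, which fits its being unaffected.

The quickest check is to titrate PCNA from 30 to about 300 nM at fixed Msh2-Msh6, with a matching series lacking Msh2-Msh6. Also try each prep at 5 to 50 nM. Either more PCNA or less Msh2-Msh6 should restore product. The cleanest confirmation is an Msh6 PIP-box mutant or N-terminal truncation, purified the same way, which should inhibit much less.

If PCNA does not rescue, consider Msh2-Msh6 binding the DNA and obstructing clamp loading at the nick. Loading PCNA with RFC for a few minutes before adding it should lessen that.

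A contaminant comes third, and would have to affect the Pol delta system selectively. An ATPase that starves RFC could do so, and an ATP-regenerating system would relieve it. For a general test, we can run the preps over gel filtration so you can see whether inhibition follows the Msh2-Msh6 peak. If it separates, they need that extra step.

Your mutant remains a valid control for mispair recognition, but use it in complete repair reactions on a mispaired plasmid. With Rad27, for example, wild type should support repair and the mutant should not. Keep your present PCNA level for that comparison, since excess PCNA brings back the displacement background.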